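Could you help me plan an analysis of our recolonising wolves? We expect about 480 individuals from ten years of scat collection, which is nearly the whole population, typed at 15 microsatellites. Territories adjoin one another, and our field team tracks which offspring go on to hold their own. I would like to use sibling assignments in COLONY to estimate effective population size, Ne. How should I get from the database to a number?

The tempting start is to clear out relatives over a generous distance, since oversampled families pull Ne down. Yet in wolves sampled this completely, extending removal from 10 to 25 km lowers the estimate by roughly 40%. Keep removal within about one home range, which gives estimates close to the demographic Ne.

Divide your decade into two five-year cohorts. Simulate families from your allele frequencies to choose a cutoff for first-degree relatives, beginning at 0.45. In each cohort, find pairs above the cutoff whose samples lie within your chosen distance, with 10 to 15 km as the starting range. Remove one member at a time until no such pairs remain. Run COLONY with full likelihood and monogamy.

Your field records also supply a benchmark: Ne = (kN − 1)/(k − 1 + V/k). N counts territorial adults, while k and V are the mean and variance of lifetime offspring that establish territories.

Use 12 km for both cohorts, and report each estimate beside the demographic value for the end of its period.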